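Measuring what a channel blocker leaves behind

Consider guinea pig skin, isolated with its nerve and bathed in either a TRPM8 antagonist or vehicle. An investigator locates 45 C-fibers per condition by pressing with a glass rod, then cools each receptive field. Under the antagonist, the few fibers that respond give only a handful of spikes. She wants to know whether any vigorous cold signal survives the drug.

Most people would average these responses and call the remainder weak. However, a class missing from n units may still form roughly 3/n of the population, about 7% here. Scarce, vigorous fibers can escape the rod by chance, even when they respond to pressure.

Keep the rod sample for prevalence, and search again with cold under both drug and vehicle. Hold the bath at 33–35°C with brisk flow, since cooler skin can conceal fibers that activate near 30–32°C. For each filament with C-fiber activity, pass a small ice cube slowly over the corium without touching it. Where firing starts at once and subsides on withdrawal, isolate the field with a ring and verify a single unit. After rewarming, cool it to about 7°C over 60 seconds, then test it mechanically.

Record positive filaments out of all those tried, allowing at least 100 per condition. Compare spike counts, peak rates and thresholds from a common baseline, keeping the two samples apart because ice selects strong responders. Only after similar effort in both conditions does an absence suggest that the drug silences them.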